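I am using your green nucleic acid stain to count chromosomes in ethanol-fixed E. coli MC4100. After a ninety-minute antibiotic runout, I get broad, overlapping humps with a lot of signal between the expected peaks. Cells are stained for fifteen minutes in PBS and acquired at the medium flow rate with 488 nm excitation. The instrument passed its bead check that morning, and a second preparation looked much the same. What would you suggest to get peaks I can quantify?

The likeliest cause is an incomplete runout, since cells with unfinished chromosomes fall between the peaks. RNA staining comes next, because green nucleic acid dyes generally bind RNA too. Short staining and the medium flow rate can add further width, while the bead check makes an instrument fault unlikely.

Start with your existing fixed cells, as that is the quickest test. Wash twice in filtered 10 mM Tris, 1 mM EDTA, pH 7.5 to 8, and treat half with DNase-free RNase A at 100 to 200 µg/ml for an hour at 37 °C. Stain both halves for 30 to 60 minutes in the dark at about 10 million cells/ml. Starting concentrations depend on the dye, but try 1 to 2 µM for SYTOX Green or 1:10,000 for SYBR Green I, plus twofold either side. Leave the dye in during acquisition.

Use the lowest flow rate, stay below about 1,000 events per second and collect at least 30,000 cells. Trigger on side scatter, view fluorescence on a linear scale and check for clumps under the microscope. If only the RNase half sharpens, RNA was responsible. If both do, it was staining or flow rate.

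If neither improves, repeat the runout at an OD600 of 0.1 to 0.2, adding fresh rifampicin at 150 and 300 µg/ml in parallel flasks, each with cephalexin at 10 to 15 µg/ml. Keep them shaking and sample at 90 minutes, three hours and four hours. Improvement with time means forks needed longer, while improvement with dose means initiation was leaking through. Fix by adding well-suspended cells to cold ethanol while vortexing.

Include a stationary-phase minimal-medium sample, which should give mainly one- and two-chromosome peaks and calibrate your axis. If it is sharp while the runouts remain smeared, forks are probably stalling, so check for replication or repair mutations and compare with MG1655. If it is broad too, try PicoGreen, or Hoechst 33258 if you have UV excitation.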